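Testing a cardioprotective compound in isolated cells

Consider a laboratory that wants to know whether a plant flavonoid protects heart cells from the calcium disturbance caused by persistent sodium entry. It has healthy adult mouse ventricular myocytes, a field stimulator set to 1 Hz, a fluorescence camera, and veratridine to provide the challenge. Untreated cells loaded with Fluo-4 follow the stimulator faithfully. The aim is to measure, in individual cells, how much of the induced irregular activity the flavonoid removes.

An intact, paced myocyte amplifies a small persistent sodium current. Each beat adds sodium, which shifts sodium/calcium exchange toward calcium retention. Consequently, about 20 nmol/L veratridine can elicit unstimulated transients within minutes. The micromolar concentrations familiar from voltage clamp may be a hundred or more times what is needed, and they produce an overload from which cells cannot be rescued.

Establish the challenge first. Apply 20 nmol/L, image continuously at 20 Hz or faster, and tally peaks falling between logged stimuli. Adjust downward for developing hypercontracture and upward, in small increments, for an unbroken rhythm. The working concentration maintains events without killing the cell. Because the starting figure lacks a supporting dose-response curve, verify it locally and whenever conditions change.

Next, take each cell through baseline, veratridine, veratridine with flavonoid, and veratridine again. Allow more than two minutes per treatment and score the closing 50 seconds. Suppression equals one minus the ratio of the mean count with flavonoid to that with veratridine alone. Events should rebound on flavonoid withdrawal and decline with 10 µmol/L ranolazine. Assigning a mechanism requires separate current measurements.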